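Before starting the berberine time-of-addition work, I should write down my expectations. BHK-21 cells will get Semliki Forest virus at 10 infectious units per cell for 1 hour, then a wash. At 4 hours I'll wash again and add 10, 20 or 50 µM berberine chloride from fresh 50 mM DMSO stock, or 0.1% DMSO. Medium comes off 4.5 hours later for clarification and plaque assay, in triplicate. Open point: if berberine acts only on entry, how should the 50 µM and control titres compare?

I'll start with what has already happened when the drug arrives. Semliki Forest virus enters and fuses within roughly the first hour, and at 10 infectious units per cell virtually every cell should be infected in that first round. By 4 hours, replication is well under way. The second wash removes most early progeny and leftover inoculum, so my harvest mainly measures virus released between 4 and 8.5 hours. Blocking secondary infection should make little difference, because hardly any uninfected cells remain.

Could the solvent distort the baseline? Diluting 50 mM stock to 50 µM gives 0.1% DMSO, exactly matching my control. BHK-21 cells generally tolerate that well over 4.5 hours, and any small effect would be shared by both arms. The lower doses contain less DMSO unless I top them up, but that doesn't affect this comparison.

I also wonder about berberine travelling with the harvested medium into the plaque assay, where an entry inhibitor could suppress plaques. It would need to remain at an active concentration in the wells I count. With titres of very roughly ten million to a billion plaque-forming units per millilitre, I'll be counting dilutions of about 100,000-fold or more. That leaves around 0.5 nM berberine at most, far below the micromolar range I'm testing, so carryover shouldn't matter.

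If berberine acts only on entry, I expect the 50 µM and control titres to be essentially the same, within ordinary plaque assay scatter of roughly twofold, with no trend across doses. A clear, dose-dependent fall, with the cells still viable, would argue against an entry-only mechanism and point to a later step or to reduced infectivity of the released particles. Equal titres would fit an entry-only action without proving it, since an effect on early replication could also be missed by adding the drug at 4 hours.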